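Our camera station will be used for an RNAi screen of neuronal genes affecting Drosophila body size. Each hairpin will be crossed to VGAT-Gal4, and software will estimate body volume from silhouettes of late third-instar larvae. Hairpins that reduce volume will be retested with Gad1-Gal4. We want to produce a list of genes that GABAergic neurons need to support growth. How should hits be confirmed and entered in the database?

Each silhouette records growth after knockdown in all the cells a driver reaches, whatever their transmitter. In third instars, one characterised VGAT-Gal4 line reaches the growth-regulating insulin-producing cells (IPCs), while Gad1-Gal4 (Bloomington #51630) does not. Both coincide only partly with GABA staining. A hit can therefore pass both rounds through different neurons. The functional mapping comes from Sex-lethal and larval mass at 29°C, so work out each volume hit as follows.

1. **Image the screening stocks.** Cross them to UAS-CD8::GFP and stain for Ilp2 when sizes first separate and in late third instar, with Ilp2-Gal4 and reporter-only controls. This shows whether IPCs express the driver, but does not show what causes smallness.
2. **Follow up unlabelled IPCs.** Confirm that knockdown leaves the target protein unchanged in them, because imaging can miss earlier driver activity.
3. **Cross each hit to Ilp2-Gal4.** Include hits with normal Ilp2 retention, phospho-Akt or FoxO localisation, since all three can overlook an IPC contribution in young larvae.
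4. **Repeat with Ilp2-lexA::VP16 and lexAOP-Gal80.** Ilp2-Gal4 also has weak nerve cord expression. Blocking Gal4 in IPCs and recovering size shows that the requirement lies in IPCs. Allow time to make a recombinant.
5. **Try that block with any screening driver that labels IPCs.** Rescue of Ilp2-Gal4 knockdown cannot locate another driver's effect.
6. **Stain for the target protein and control the measurement.** Protection can be incomplete in roughly one larva in five. Photograph the sexes separately beside matched no-RNAi and no-LexA animals, because sex and background affect size.
7. **Map what remains.** If verified protection gives partial or no rescue, examine the driver's other cells. Where Ilp2-Gal4 and Gad1-Gal4 each give a partial effect, combine them and compare with each alone and with pan-neuronal knockdown. Exceeding both single drivers supports additive contributions.

Enter hits under their driver names, and add "GABAergic" only when the GABA-positive subset has been shown to account for the phenotype.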